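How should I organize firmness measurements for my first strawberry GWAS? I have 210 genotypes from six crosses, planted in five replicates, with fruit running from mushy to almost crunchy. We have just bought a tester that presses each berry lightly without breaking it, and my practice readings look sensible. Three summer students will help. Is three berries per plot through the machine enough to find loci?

That sampling is reasonable, but have your students also score every berry by hand, once for skin and once for flesh. Despite its objective readout, compression can miss loci that these scores reveal, perhaps because it blends the tissues with size and turgor.

Train everyone together. A thumb rub rates skin from 1 (very fragile) to 9 (very strong), and a light squeeze rates flesh from 1 (very soft) to 9 (very firm). Use ripe primary or secondary fruit picked that day, with the machine going first. Log the scorer and date, fit them as random effects with genotype fixed, and map each trait's adjusted means, weighted by replication.

Support for this comes from few conditions, so compare the methods yourself. Calculate H² = Vg/(Vg + Ve/5), where Vg and Ve are genotypic and residual variances for plot values. Then correlate genomic predictions with withheld means across roughly 100 random 80:20 splits. The hand scores remain your main traits unless the machine equals them on both checks, however well its readings correlate with them.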